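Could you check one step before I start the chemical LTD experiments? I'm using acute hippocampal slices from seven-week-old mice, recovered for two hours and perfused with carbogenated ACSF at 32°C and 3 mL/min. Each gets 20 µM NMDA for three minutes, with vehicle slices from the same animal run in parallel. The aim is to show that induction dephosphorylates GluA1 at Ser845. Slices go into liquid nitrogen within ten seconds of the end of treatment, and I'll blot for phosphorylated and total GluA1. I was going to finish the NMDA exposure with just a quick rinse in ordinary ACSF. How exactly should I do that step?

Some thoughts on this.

What the rinse must accomplish depends on the endpoint. In a recording experiment, washout matters because lingering NMDA lengthens the induction and because synaptic responses need time to recover from depolarisation before lasting depression can be judged. Here the slices are frozen within ten seconds, and the claim concerns phosphorylation at the end of induction.

Residual NMDA inside the tissue will not be cleared by a quick rinse, but it can add at most ten seconds to a 180 second exposure before freezing stops the enzymes. An antagonist in the rinse would barely penetrate in that time and would offer little. Rephosphorylation during so short an interval should also be minor. Nor is a long washout likely to be needed for the signal to appear, since calcium entry activates phosphatases rapidly and Ser845 dephosphorylation is expected within minutes of NMDA application.

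Handling or brief hypoxia can shift phosphorylation, but two hours of recovery, rapid freezing and parallel vehicle slices from the same animal address that well. Lasting LTD can be harder to induce in older tissue, yet seven weeks gives little reason to expect this acute biochemical response to be absent. Normalising to total GluA1 separates loss of phosphate from differences in receptor amount.

The quick rinse in ordinary ACSF is very likely to be fine, so go ahead as planned. Time the three minutes from the arrival of NMDA at the slice. Then lift the slice on its mesh, dip it for two or three seconds in fresh carbogenated ACSF at 32°C, wick away the excess and freeze it within the ten second limit. A dip is suitable because switching the perfusion at 3 mL/min would deliver only half a millilitre in that time. Treat vehicle slices identically in a separate rinse dish, and lyse with the usual phosphatase inhibitors.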